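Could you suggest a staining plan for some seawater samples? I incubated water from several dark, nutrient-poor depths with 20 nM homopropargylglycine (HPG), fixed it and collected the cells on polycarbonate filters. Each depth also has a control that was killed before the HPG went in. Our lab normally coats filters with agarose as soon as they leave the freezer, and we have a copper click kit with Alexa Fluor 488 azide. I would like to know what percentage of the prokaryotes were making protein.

Leave off the agarose and order Alexa Fluor 488 picolyl azide. Your cells will be faint, and coating before the click reaction roughly doubles background. Ordinary azide reacts less efficiently than the copper-chelating picolyl form, so expect it to miss about half the cells you could detect. Extra copper or dye will not rescue it.

Incubate bare wedges, including killed controls, in 300 µl of fresh copper click mixture with 5–10 µM picolyl azide for 30 minutes at room temperature in darkness. Wash three times in about 20 ml of ultrapure water, then dry for 10 minutes at 37 °C. Any embedding for CARD-FISH comes after this.

Next, dry each wedge cell-side down on a slide thinly coated with 3% gelatine and peel it away. Imaging on glass cuts background to about a third. These gains rest on limited replication, so try spare wedges first, comparing cell counts before and after transfer.

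Photograph at least 800 DAPI-stained cells per replicate at one long, unsaturated exposure. Score those with coincident HPG signal, using a threshold that leaves under 2% of killed cells positive.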